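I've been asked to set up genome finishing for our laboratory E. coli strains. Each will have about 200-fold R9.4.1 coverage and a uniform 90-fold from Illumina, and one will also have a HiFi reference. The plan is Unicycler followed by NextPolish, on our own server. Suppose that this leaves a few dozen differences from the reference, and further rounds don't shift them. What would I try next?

A plateau would suggest that the method had used up the errors it could see. Repetition does little then. What can help is a method with different weaknesses, even a much less accurate one, so long as the first can tidy up behind it.

The survivors would probably be at sites such as rRNA operons and insertion sequences, where short reads can't tell copies apart. Nanopore reads can span these, though polishing with them introduces homopolymer indels. If I rejected them for that, I might wrongly decide that our data could do no better.

In Salmonella, putting medaka before NextPolish raises errors to thousands for one stage, but brings the final count down from dozens to around six. For E. coli that is a reasonable suspicion, and I'd need to test it.

I'd return to the Unicycler assembly, run medaka once with the matching basecaller model, and follow with four NextPolish rounds. I'd mask reference regions with depth or mapping quality below 40, or a second allele at least 40% as abundant as the first. Then I'd align both finished versions with MUMmer, count substitutions and indels separately, and adopt medaka if its route ends with clearly fewer errors.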